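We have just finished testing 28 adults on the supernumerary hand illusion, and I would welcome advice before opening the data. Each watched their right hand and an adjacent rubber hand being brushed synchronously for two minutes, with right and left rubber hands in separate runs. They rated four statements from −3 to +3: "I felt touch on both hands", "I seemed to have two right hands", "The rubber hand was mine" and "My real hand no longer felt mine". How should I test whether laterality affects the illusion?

The natural first move is to average "touch on both hands" with "two right hands", but that could roughly halve your chance of detecting the effect. A left rubber hand tends to weaken ownership while leaving the doubled touch about as strong, so half of that average may contribute little except noise.

Keep all four statements separate. Before looking, choose "The rubber hand was mine" as primary, since its wording suits either model. Subtract each adult's left-run rating from their right-run rating, test the differences against zero with a t-test, and report dz = t/√28. Treat "two right hands" as supporting evidence, and use the disownership statement to check that the real hand stayed owned.

Then examine touch. High ratings in the left run do not mean that people owned that hand or that your control failed. To show that the experiences separate, test each person's ownership drop minus their touch drop against zero. Preserved touch is not firmly established, so set equivalence bounds now and test against them before describing it as unaffected.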